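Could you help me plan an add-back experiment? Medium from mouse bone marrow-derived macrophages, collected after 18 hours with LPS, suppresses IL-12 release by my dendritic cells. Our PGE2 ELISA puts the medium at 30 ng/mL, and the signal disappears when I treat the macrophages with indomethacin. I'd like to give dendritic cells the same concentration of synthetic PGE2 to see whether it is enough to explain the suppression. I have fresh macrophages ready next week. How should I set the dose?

The usual approach is to copy the ELISA value, but that can deliver more PGE2 than your macrophages made. The antibody probably also detects other cyclooxygenase products, such as PGD2 or thromboxane. Indomethacin suppresses those too, so your control establishes only that the signal depends on cyclooxygenase.

Set the dose by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS), using a core facility if needed.

1. At next week's harvest, remove the cells and immediately snap-freeze two aliquots per culture, one for each assay.
2. Add a known amount of deuterated PGE2-d4, about 2–3 ng, to 1 mL of the LC-MS/MS aliquot. Do this before extracting so that it tracks losses.
3. Extract with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. Dry the pooled organic layers and redissolve them in 100 µL methanol.
4. Run a C18 column with negative-mode detection, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Verify with authentic standards that PGD2 elutes separately, because it shares the PGE2 transition.
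5. Keep peaks with a signal-to-noise ratio of at least five and seven or more points across them. Include medium blanks and known PGE2 spikes.
6. Read nanograms from the PGE2/PGE2-d4 area ratio on a standard curve from the same run. Divide by the original volume, then multiply ng/mL by 2.84 to get your dose in nM.

Not every lab finds a discrepancy, so divide ELISA by LC-MS/MS for each of your pairs. A ratio near one supports the kit here, but don't carry any ratio over to other cells or stimuli.

If you can't get instrument time, report 30 ng/mL as immunoreactive prostaglandins and regard it as a probable ceiling. Titrate down from about 85 nM in threefold steps over a hundredfold range, without calling any dose matched.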